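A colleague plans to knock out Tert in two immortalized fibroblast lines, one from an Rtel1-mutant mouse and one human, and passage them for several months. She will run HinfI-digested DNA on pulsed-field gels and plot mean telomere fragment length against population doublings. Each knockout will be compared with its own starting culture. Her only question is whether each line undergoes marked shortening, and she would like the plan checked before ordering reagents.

A hurried write-up of gels like these could go wrong by treating fragment sizes as repeat lengths, or by declaring the mouse and human telomeres equal where the curves cross. Mouse HinfI fragments can average about 10 kb more than the sequenced median tract, and the human excess need not be the same. Had she wanted to know how much repeat remains, or whether the mouse cells had become human-like in length, she would need to sequence.

Her plan makes neither claim. Every sample is referred to an earlier sample of the same line, with the same cut sites next to its telomeres. Whatever nontelomeric DNA rides on the fragments is there at the beginning and at the end, so it cannot account for a pronounced downward shift. Following substantial shortening within a line is a job these gels do well, and neither an offset correction nor sequencing is required for it.

She should order the reagents, run early and late samples together, and interpret a clear, repeatable decline as telomere shortening.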